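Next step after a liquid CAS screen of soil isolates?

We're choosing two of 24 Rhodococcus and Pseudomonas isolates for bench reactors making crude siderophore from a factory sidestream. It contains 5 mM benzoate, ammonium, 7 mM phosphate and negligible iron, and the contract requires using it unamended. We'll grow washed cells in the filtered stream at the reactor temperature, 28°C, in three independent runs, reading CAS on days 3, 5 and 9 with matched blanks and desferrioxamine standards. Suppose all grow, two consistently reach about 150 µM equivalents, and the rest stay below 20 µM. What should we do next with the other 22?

It depends on whether the screen could have hidden a better reactor strain among those 22, or flattered the two leaders.

Phosphate is an obvious suspect, because it can pull iron from the CAS dye. However, the same 7 mM goes into your matched blanks, and growth on just 5 mM benzoate will consume only a small part of it. It may cost you some assay range, but differences in uptake are unlikely to create a reproducible gap of more than sevenfold.

Benzoate deserves a thought too, since both genera can degrade it through catechol, which binds iron and can register in CAS. To mimic 150 µM desferrioxamine, though, you would need a few hundred micromolar to remain in the broth. In growing, aerated cultures, catechol is normally a passing intermediate that gets ring-cleaved, and this little benzoate should be used up early. A consistent signal in three runs sampled out to day 9 fits secreted siderophore much better. That schedule also gives the slower Rhodococcus isolates a fair chance, and you know that all of them grew.

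Could the low strains be capable producers that this medium doesn't suit? Certainly, as some may need more carbon or a different substrate, and some may keep their siderophores attached to the cell. That would matter in a survey of biosynthetic ability. Your contract fixes the feed, however, and you have measured what they release in that very feed at the reactor temperature. Finding that one performs beautifully in succinate medium, or carries a promising gene cluster, wouldn't change your selection. Better reactor aeration could shift the yields, but I wouldn't expect it to overturn such a wide margin on so little carbon.

So do no further testing on the 22. Leave them as frozen stocks, recorded as low producers in the unamended stream, and move the two leaders into the bench reactors. I'd be quite comfortable making that call on these numbers.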